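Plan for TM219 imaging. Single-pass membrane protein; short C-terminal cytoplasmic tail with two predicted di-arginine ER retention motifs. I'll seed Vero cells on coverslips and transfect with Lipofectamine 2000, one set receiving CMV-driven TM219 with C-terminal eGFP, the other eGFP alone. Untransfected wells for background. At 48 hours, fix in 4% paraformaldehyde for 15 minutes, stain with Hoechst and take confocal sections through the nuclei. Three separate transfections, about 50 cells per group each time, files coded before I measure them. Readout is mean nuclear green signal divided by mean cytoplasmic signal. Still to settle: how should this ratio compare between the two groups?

The ratio should be clearly lower for TM219-eGFP. As rough estimates, I expect 1 or a little above for eGFP alone and well under 0.5 for the fusion.

Free eGFP, at 27 kDa, diffuses through nuclear pores and fills both compartments. The fusion is anchored in a membrane, so it should leave the nucleoplasm dark.

Could the tag or CMV-driven overexpression defeat the nearby retention motifs? Possibly, but that would move protein from the ER towards the Golgi, endosomes or cell surface, all outside the nucleus, so the comparison holds. I will draw nuclear regions just inside the Hoechst edge, since the nuclear envelope is continuous with the ER and may be bright.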